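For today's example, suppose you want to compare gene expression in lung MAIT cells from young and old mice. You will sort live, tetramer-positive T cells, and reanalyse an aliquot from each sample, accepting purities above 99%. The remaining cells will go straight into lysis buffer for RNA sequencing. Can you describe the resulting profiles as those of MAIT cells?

Yes, you can. Ask yourselves what could change between measuring purity and making the measurement you care about.

If you put these cells into Rag2−/−γC−/− mice for two weeks, quite a lot would change. The few conventional T cells would grow to nearly a tenth of the graft. You would then want a short, early course of anti-CD4 and anti-CD8, which takes those cells below detection and still leaves CD4+, CD8+ and double-negative MAIT cells in the established graft.

But look at where our cells are going. They go directly into lysis buffer, and lysed cells don't divide. There is no interval in which a minority can grow out, so the aliquot you reanalyse describes the population whose RNA you sequence. Depleting antibodies have no job to do here.

Use the care you would bring to any sorted sample, keeping the gates and handling consistent between ages. Then report the post-sort purity, prepare your libraries, and compare young with old as planned.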